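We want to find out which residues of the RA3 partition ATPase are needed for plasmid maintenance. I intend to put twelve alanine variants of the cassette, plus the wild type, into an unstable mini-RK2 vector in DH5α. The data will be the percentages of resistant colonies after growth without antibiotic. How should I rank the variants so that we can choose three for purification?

Your ranking depends on a wide gap between the wild type and the empty vector, so settle the backbone before making any variants. Use one that carries lacIq, and put every cassette between two symmetric lac operators, with all vector genes and the origin outside them.

Even wild-type RA3, flanked this way, looks dead on mini-RK2 in DH5α when lacIq is missing. Only about one cell in ten keeps the plasmid through 20 generations, so harmless and crippling substitutions could score alike. Supplying lacIq brings the wild type to around two in three, which leaves room to see defects.

Include the wild type and the matched empty lacIq vector in every batch, omit IPTG, and make sure the empty vector disappears quickly. Measure the resistant fraction when you remove selection and 20 and 40 generations later. For cultures that start near full carriage, calculate relative activity at generation 20 as (variant − empty)/(wild type − empty). Values near one mean normal stabilization, and values near zero mean none. Purify the three variants with the lowest reproducible values.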